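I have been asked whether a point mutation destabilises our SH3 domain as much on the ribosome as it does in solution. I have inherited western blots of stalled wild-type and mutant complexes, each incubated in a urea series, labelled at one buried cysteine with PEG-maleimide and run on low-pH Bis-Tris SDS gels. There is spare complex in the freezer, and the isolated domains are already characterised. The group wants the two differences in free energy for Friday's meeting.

Those differences rest on labelled fractions, so I first need to know where each band is. I would normally drag one row of boxes across the blot. But peptidyl-tRNA can run faster after incubation at intermediate urea concentrations, even in SDS. Level boxes could clip it in the lanes that set the midpoint, and I might credit that error to the mutation.

The shift is documented for only one protein system, so I will check both constructs. I will repeat each series without PEG-maleimide, digest part of every incubated sample with RNase A, and run the portions alongside each other. If a dip gives way to a level row of free chains, it depends on the tRNA and is no evidence of unfolding or cleavage. If it persists, I will look for incomplete digestion, proteolysis or gel distortion.

Then I can box each lane separately and calculate labelled/(labelled + unlabelled). I will fit two-state curves below about 3 M urea, since ribosomes dissociate at higher concentrations, assuming each isolated domain's m-value still applies. Each stability is m times the midpoint, and only then will I subtract.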